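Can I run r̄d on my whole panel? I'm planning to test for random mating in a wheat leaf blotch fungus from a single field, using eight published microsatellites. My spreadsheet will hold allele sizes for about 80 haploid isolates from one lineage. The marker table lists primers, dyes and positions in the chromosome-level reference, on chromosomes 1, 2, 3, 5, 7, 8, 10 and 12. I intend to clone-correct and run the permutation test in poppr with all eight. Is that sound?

A hastily calculated r̄d could mistake physical linkage for clonality if two marker names referred to the same stretch of DNA. Published fungal panels can contain such overlaps, as the one for *Lecanosticta acicola* does in one assembly. Overlapping markers are tightly linked and likely to raise the index, though the amount is uncertain. That is why positions are worth checking before this test.

Your table already settles the matter. The eight markers sit on eight different chromosomes in a chromosome-level reference, so they cannot overlap and are physically unlinked. Removing any would only throw away information and might leave you distinguishing fewer genotypes.

Define multilocus genotypes from the complete panel, keep one representative of each with `clonecorrect`, and run `ia` with `sample = 999`. A significantly positive r̄d is evidence against random mating in that field, consistent with some clonal reproduction. A nonsignificant value means that you cannot reject random mating, so state how many distinct genotypes went into the test. Your plan is sound, and you should go ahead with all eight markers.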